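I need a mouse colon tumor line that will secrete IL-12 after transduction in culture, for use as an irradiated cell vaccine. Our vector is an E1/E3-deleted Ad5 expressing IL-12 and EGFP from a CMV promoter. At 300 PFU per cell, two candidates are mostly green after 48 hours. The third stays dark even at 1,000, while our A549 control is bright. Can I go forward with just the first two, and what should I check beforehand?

A hasty choice based on brightness alone could misjudge how much IL-12 the vaccine delivers, so check secretion. Otherwise, your decision to set the third line aside is sound.

Dark mouse cells can mislead when the virus carries intact E1A, because infection may stall after early expression and still change how the immune system sees the tumor. Your vector lacks E1. An E1A blot would be blank whether or not it entered, and transgene expression is exactly what your vaccine needs.

Transduce the two green lines at 0, 30, 100 and 300 PFU per cell. At 48 hours, measure viability and the percentage of live cells expressing EGFP, setting the gate on mock cells. Irradiate as you would for vaccination, wash, and replate a known number in fresh medium. After 24 hours, measure IL-12 p70 by ELISA. Multiply concentration by medium volume and divide by cell number to obtain daily output per cell. Choose the line and lowest dose that reproducibly meet your target with good viability.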